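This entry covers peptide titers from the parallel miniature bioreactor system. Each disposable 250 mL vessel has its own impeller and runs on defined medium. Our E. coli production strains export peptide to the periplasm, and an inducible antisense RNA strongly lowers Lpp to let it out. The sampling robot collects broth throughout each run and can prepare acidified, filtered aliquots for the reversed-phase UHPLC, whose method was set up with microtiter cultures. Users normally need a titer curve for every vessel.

Use a Tricine gel until UHPLC has been validated on these cultures. Although small, the vessels are stirred tanks, where acid preparation can miss nearly all the product after strong Lpp knockdown. The probable cause is enclosure in outer membrane vesicles, which a better column cannot remedy.

1. Divert broth before the robot treats it, pellet the cells, and keep the supernatant at every time point. Acid precipitation, filtration and ultracentrifugation may remove vesicles and their contents.
2. Heat the supernatant in SDS sample buffer, because detergent dissolves membranes that acid may leave closed.
3. Load several dilutions on a 10–20% Tricine gel. Put a purified peptide series on every gel, since staining varies, and include a preinduction sample to expose comigrating host proteins.
4. Stain with Coomassie and measure only the intact band within the standards' linear range. Fragments inflate the result, and saturation distorts it.
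5. Divide micrograms in the band by microliters of original supernatant loaded to obtain g/L. Multiply by the liquid volume fraction for titer per liter of broth, since cells occupy space. This includes enclosed peptide, so purification may yield less.
6. Inject matching early, middle and late samples, and approve UHPLC only if all agree with the gel within replicate error. This is the decisive check. Spikes test only free peptide, and microtiter samples can pass while reactor samples fail.
7. If the band is clear but the peak is tiny, report the gel estimate. Resolve doubts about identity by immunoblot or mass spectrometry.
8. To seek the cause, blot supernatant for OmpA against a control without knockdown, and estimate lysis from extracellular DNA. Raised OmpA with little lysis suggests vesicles, which electron microscopy can confirm.
9. Repeat step 6 after changing medium, scale, knockdown strength or extraction, as even urea may not open vesicles. The supporting evidence covers only one peptide and host, so check each new product too.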